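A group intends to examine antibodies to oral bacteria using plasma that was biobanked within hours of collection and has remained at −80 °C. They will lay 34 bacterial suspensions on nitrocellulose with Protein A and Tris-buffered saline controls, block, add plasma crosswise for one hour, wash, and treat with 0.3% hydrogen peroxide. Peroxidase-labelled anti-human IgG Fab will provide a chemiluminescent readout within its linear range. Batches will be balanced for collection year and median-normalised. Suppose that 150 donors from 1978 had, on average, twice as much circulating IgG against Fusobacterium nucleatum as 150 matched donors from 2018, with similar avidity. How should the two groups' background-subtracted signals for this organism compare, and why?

Let's follow an IgG molecule drawn in 1978. It spends a few hours in blood and plasma, surroundings in which it normally survives for weeks. Then it is frozen at −80 °C, where it is essentially immobilised and both proteolysis and chemical decay are extremely slow. It waits forty years longer than its 2018 counterpart, but both go through freezing and thawing, which are the more stressful moments.

Could that extra wait hide the difference? We would need to lose half the binding activity to erase a twofold excess. For a protein as robust as IgG, in plasma kept continuously this cold, we would expect a small loss at most. Any such loss would also shrink the 1978 advantage, so it could not create it.

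Once thawed, our molecule has an hour to find Fusobacterium on the membrane. It needn't reach equilibrium, because with similar avidity and equal time, twice the concentration gives about twice the binding while antigen remains available. It holds on through the washes and meets dilute peroxide, which suppresses endogenous peroxidase activity before the labelled reagent arrives. That treatment is mild and the same for both groups, so our antibody should still be bound and recognisable when we measure it within the linear range.

Finally, could median normalisation remove the difference? It could if the old and new samples were run in separate batches. Here each batch contains a balanced mix, so its scaling factor applies to both groups and preserves their ratio.

We should therefore expect the 1978 group's background-subtracted F. nucleatum signal to average about twice the 2018 group's. The antibodies survive storage, bind comparably and are detected proportionally, so the signal reflects the real difference in circulating IgG.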